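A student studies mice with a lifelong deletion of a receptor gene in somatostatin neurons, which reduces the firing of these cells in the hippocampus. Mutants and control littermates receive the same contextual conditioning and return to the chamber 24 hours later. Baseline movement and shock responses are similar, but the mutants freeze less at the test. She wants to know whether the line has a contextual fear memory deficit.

Use the ordinary comparison of test freezing between genotypes.

**Question 1. When can that kind of comparison hide a memory?**

It can do so when somatostatin cells are temporarily silenced during shocks and released before testing, because retrieval may require the same silencing. Such experiments need off-on-off tests in both novel and training contexts, in counterbalanced order, before anyone suggests failed formation. Not all labs find the same effect, so check it whenever you use that design.

**Question 2. Which fact removes that concern here?**

The deletion is lifelong. It is equally present during conditioning and recall, so the usual test already takes place in the state in which the mice learned. Nothing was withdrawn that could be reapplied.

**Question 3. What should she calculate and conclude?**

She should calculate each mouse's percentage of time spent freezing and estimate the genotype difference with its uncertainty, accounting for litter. A reliable reduction, given similar movement and shock responses, supports a contextual fear memory deficit. It does not identify whether acquisition, storage, or retrieval is affected.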